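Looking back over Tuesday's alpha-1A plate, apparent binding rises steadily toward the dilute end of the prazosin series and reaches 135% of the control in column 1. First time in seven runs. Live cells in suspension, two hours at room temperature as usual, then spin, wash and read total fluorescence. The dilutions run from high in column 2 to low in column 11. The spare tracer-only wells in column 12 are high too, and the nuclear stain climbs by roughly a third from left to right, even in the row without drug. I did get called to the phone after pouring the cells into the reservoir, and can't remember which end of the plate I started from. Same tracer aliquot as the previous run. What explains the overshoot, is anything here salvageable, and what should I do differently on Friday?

The overshoot almost certainly reflects more cells on the right of the plate. The nuclear stain rises about as much as the binding, even without drug, so column 1 gave you a low reference. The cells probably settled in the reservoir during your call, which can produce a gradient whichever end you started from.

The plate is probably salvageable. Subtract cell-free background from both channels, divide tracer by nuclear signal for each well, then subtract nonspecific binding and renormalise. If the drug-free row flattens and columns 1 and 12 agree, refit and compare the IC50 with your six earlier runs, marking this one as corrected. If a slope remains, or the cells bound more than about 10% of the tracer, repeat it instead.

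On Friday, I'd make these changes:

- Resuspend the cells just before pouring, then mix every two or three columns and after any interruption.
- Put total and nonspecific controls on both sides, and keep the drug-free row.
- Reverse the dilution series in half the replicate rows so that drift can't mimic a drug effect.
- Check the nuclear stain before fitting, aiming for the two sides to agree within about 10%.

If the gradient returns despite mixing, look for uneven pellet loss by reading the nuclear stain before and after washing.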